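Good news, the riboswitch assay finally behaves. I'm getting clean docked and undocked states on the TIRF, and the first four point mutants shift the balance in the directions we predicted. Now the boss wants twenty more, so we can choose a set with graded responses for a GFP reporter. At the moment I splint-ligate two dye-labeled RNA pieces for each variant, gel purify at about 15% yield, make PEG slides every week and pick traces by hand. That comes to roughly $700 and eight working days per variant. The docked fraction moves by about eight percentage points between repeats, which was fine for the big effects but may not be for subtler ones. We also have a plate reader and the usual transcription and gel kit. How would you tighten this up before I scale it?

I'd screen all twenty directly in the GFP reporter and save smFRET for the few you choose. Graded expression is what you need, and docked fraction may not predict it, because switching also depends on the expression platform and often on folding during transcription.

Make the variants in parallel by site-directed mutagenesis and sequence them. Assuming a bacterial reporter, grow three colonies each across eight ligand concentrations in 96-well plates, reading GFP/OD600 at matched density. Put wild type, a binding-dead mutant, constitutive GFP and nonfluorescent cells on every plate, then choose on basal level, fold change and EC50. Expect two to three weeks, against $14,000 and up to 160 working days.

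Run your four characterized mutants first, to check the reporter's range and whether docking tracks expression. If the cells make the ligand or take it up poorly, try defined medium or cell-free expression. For a terminator switch, single-round transcription with bacterial polymerase and a gel readout also works.

For finalists that need a mechanism, keep one labeled piece constant, make PEG slides in batches and store them vacuum sealed at minus 20 °C, and select traces by fixed, scripted criteria. A wild-type channel on every slide, with magnesium and temperature held steady, will show how much of your eight-point scatter is day-to-day drift.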